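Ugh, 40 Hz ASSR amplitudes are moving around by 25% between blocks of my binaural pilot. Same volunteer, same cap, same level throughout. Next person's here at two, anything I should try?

My bet is changing alertness, since drowsiness shrinks the 40 Hz response, and 25% isn't unusual for short blocks. Before two, I'd do this:

1. Plot amplitude in block order. A decline that recovers after breaks suggests sleepiness, so set up a silent subtitled film, upright seating and regular breaks.
2. Check noise in neighboring frequency bins. A response only three or four times the noise amplitude can wobble this much by chance. If so, recheck impedances, support the neck and average about five minutes per block.
3. Compare identical stimuli only, since interaural phase changes can alter the amplitude.

If nothing stands out, go ahead with counterbalanced conditions, and repeat one diotic block at the start and end to measure drift.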